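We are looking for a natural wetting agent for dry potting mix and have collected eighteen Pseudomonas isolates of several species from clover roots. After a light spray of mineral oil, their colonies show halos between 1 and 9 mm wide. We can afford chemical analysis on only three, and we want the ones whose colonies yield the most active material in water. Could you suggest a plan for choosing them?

The natural first move is to take the three widest halos. However, halos favor compounds that travel well, so you could discard a strong wetting agent that remains at the colony. Nobody knows how common that mistake is, so compare both readings across your collection.

Grow parallel, unsprayed plates and vortex each colony in 500 µL of sterile water. Pipette 20 µL onto flat Parafilm, alongside water and 1% SDS controls, and measure drop widths at one minute. Using three independent cultures, choose the isolates that spread most, even if their halos are small.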